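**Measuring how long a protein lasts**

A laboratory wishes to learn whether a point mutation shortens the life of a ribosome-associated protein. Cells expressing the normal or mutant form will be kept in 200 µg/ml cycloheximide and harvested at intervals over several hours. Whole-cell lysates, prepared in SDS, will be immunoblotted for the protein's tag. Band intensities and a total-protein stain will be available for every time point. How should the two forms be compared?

Analyze this as an ordinary cycloheximide chase. A strong, prolonged block is a concern when proximity to ribosomes is being measured: in HeLa cells it reduces one tagged RNA-binding protein's proximity ligation signal with phospho-rpS6. An SDS lysate, however, contains the protein whether or not it was on a ribosome, and this blot does not depend on rpS6. Whatever causes that loss of dots, the band still reports how much protein remains. Cutting the treatment to 15 minutes would defeat the experiment, because synthesis must stay blocked throughout.

Collect a sample at time zero, check that the cells remain viable, and keep exposures within the linear range. Normalize each band to the total-protein stain and then to its own starting value. Plot the natural logarithm of the fraction remaining against time. If the plot is straight, its slope is −k and the half-life is ln(2)/k.

Run the chase as planned in independent cultures, and compare the two half-lives under translation arrest.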